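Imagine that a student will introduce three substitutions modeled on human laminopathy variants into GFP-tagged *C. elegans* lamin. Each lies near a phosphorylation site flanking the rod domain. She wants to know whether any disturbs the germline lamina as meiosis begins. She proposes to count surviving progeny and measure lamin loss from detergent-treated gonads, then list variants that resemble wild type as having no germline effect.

**1. Why would her two tests be insufficient to clear a variant?**

A defective lamin can pass both. Worms with alanine at only Ser32 and Ser403 are viable, and their early meiotic lamin extracts much as usual. Even so, their heterochromatin is abnormally peripheral and their rim-to-interior lamin ratio does not undergo its normal fall at meiotic entry. Her variants might also disturb phosphorylation only partly, so she needs that ratio as a principal measurement.

**2. How should she collect and analyze the images?**

Most importantly, the gonads must be unextracted, because detergent removes some of the lamin whose distribution she wants to measure. She should begin with around five per variant and five from wild type bearing the identical tag, recording single confocal planes of mitotic and transition-zone nuclei.

Blind to strain, she calculates (rim − background)/(interior − background) for each nucleus. Within each gonad, she divides the mean for the transition zone by the mean for the mitotic zone. A value under 1 indicates a fall, which could reflect loss from the rim without any inward movement. After verifying the fall in wild type, she compares each variant directly with it. Her sample size is the number of gonads, and wide confidence intervals call for more of them.

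**3. What is extraction still for, and how should she classify the variants?**

It helps establish severity, since strong defects such as losing all eight sites block extraction too. She should incubate separate dissected gonads in 0.5% Triton X-100 in PBS for 5 min, fix for 10 min in 2% formaldehyde, and image within 24 h. Retention is early meiotic rim signal as a percentage of the mitotic value. Later nuclei are excluded because even wild-type lamin regains resistance by mid-pachytene.

She should call a variant strongly defective if both changes are blocked, and record no detectable effect in these assays if both match wild type. A variant that extracts normally but shows a smaller fall goes on her list as partially defective.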